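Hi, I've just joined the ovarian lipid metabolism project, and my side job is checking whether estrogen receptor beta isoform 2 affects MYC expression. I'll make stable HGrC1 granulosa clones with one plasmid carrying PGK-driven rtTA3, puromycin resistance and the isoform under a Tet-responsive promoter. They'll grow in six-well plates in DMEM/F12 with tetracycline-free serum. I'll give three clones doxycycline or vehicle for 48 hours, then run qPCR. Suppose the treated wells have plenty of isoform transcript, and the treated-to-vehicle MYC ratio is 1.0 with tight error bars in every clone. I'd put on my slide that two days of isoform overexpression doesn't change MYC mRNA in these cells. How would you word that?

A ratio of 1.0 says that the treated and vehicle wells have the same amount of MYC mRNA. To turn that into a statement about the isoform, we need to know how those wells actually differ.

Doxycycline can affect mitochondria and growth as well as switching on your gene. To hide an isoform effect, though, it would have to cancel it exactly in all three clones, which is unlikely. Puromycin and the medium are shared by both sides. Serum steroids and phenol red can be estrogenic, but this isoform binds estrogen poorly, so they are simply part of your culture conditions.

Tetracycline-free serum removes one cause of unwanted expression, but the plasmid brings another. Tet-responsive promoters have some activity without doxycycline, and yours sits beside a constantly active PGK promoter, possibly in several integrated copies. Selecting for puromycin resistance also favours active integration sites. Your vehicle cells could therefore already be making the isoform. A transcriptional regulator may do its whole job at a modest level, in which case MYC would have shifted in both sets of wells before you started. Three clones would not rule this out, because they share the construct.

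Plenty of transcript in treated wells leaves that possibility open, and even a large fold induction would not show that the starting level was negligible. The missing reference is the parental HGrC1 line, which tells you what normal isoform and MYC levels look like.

All of this assumes that the host contributes nothing to the switch. Yet granulosa cells do not divide indefinitely unaided, so it is worth asking what was put into HGrC1 to immortalize it. The answer rests on a small amount of experimental work, and no reasoning about your plasmid would supply it: HGrC1 was made with a Tet-Off system and still expresses the activator tTA.

That changes the expectation from a modest leak to strong expression. tTA binds your promoter's operators when doxycycline is absent, and tetracycline-free serum leaves it fully active. Adding the drug releases tTA while engaging rtTA3. Both sets of wells would probably be full of isoform, giving a MYC ratio near 1.0 whether or not it regulates MYC. Isoform Ct values relative to your reference gene, in vehicle and parental cells, would reveal this.

Put on the slide: "Effect of ERβ2 on MYC unresolved: resident tTA probably drives the isoform in vehicle wells too." Treat the vector as constitutive, confirm that baseline expression, and compare MYC without doxycycline against several identically selected clones whose vector lacks the isoform.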